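A zebrafish biologist would assume that a muscle fibre turning red has fused with a red precursor cell. But kill those precursors, wound the muscle, and existing fibres can briefly redden, probably by absorbing protein spilled from the dead.

Likewise, human natural killer cells cultured with activated T cells acquire the T cell marker CD3 on contact, and routine gating throws them out. In both cases, a marker is found somewhere that its original cell is not.

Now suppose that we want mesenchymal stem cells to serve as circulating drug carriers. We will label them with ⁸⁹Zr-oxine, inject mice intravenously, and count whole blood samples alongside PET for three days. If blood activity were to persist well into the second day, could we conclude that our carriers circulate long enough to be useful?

We would again be trusting a marker to stay with its owner, although detectors register it wherever it has gone. Our stem cells are the donors, zirconium is the marker, and blood and bone are the recipients. Dying cells release the metal, inflating blood exposure severalfold. We could end up backing a carrier that disappears quickly.

So no, we could not. And although our colleagues can sort out their mistaken cells by inspection, our counter cannot tell which zirconium is which. Controls expose the excess, but removing it takes a chelator. Give deferoxamine, 50 mg/kg into muscle, half an hour before injection and three times a day thereafter. It clears most loose zirconium, apparently sparing the label in living cells. Then check blood against donor-specific qPCR. Look for a ratio of areas under the curves near one, because correlation can be excellent despite a large overestimate.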